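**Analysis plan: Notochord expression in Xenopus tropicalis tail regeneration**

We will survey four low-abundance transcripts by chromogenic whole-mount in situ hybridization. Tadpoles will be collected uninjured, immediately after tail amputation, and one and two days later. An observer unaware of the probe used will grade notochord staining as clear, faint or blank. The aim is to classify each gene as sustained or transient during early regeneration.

**Rationale.** No gene will be called transient from fading alone. In the related X. laevis, conditions that stain a freshly cut notochord can leave it faint after a day and blank in intact animals. That evidence is qualitative and rests on two weakly expressed genes. Resealing by wound epithelium is the likely cause. We will therefore test detection for each probe before classification.

**Procedure.**

1. We will fix a batch of one-day tails and only then cut the healed tip off half. The halves will share a biological history and differ in whether the notochord is open.
2. Both will go through our ordinary protocol with antisense and sense probes.
3. Tails fixed just after amputation will confirm that each run worked.
4. Some uninjured tadpoles will also be cut after fixation, since conditions suited to healed tails might fail in them.

**Adjustments.** Any changes will be tuned on healed tails. Our first extended recipe will be one that detects xRas-dva1 and xRas-dva2 in X. laevis notochord at one and two days, although which steps are necessary is unknown. It uses 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. We will start the enzyme at the conventional 10 µg/mL at room temperature. Sense controls will receive identical treatment.

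**Decision rules.**

- Staining that also appears with the sense probe will be treated as background.
- If healed and recut tails both stain specifically, we will retain the ordinary protocol.
- If both are faint, we will lengthen development first. Continued faintness will be reported as low or possibly declining expression.
- If only recut tails stain specifically, we will conclude that access is limiting, open all samples after fixation, and classify that gene from the opened series.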